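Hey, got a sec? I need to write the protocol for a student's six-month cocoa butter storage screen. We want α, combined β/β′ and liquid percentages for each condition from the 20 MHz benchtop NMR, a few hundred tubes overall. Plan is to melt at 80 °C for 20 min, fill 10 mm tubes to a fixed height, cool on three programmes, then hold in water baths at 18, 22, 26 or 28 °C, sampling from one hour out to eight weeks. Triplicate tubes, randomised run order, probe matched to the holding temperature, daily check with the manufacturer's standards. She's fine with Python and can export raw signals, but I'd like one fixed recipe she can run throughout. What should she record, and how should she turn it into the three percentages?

Let's start with what the instrument sees. Liquid fat decays slowly and crystals decay within tens of microseconds, so separating those is straightforward. Melting at 80 °C should erase crystal memory, while fixed filling and a matched probe handle geometry and temperature drift. Some α will disappear before the first hour, but that only limits what we can say about early crystallisation.

The harder step is dividing the solid signal. The usual fit assigns a damped oscillation to β/β′, a Gaussian to α and a slow decay to liquid. That suits fats whose stable crystals are rigid throughout, so that extra mobility identifies α. Cocoa butter mostly carries oleic acid between two saturated chains, and its β forms pack those oleic chains into their own layer. Motion there could give a smooth, α-like contribution from a fully β crystal. We could then report α persisting, or even growing, as storage produces β. The manufacturer's standards would not catch this, and the residuals might look excellent.

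Could we calibrate around it? Probably, provided we let each real polymorph have its whole measured decay shape, including any mobile part. Those shapes may change with temperature, and β′ and β need separate templates even though we eventually add them. Since α melts in roughly the low twenties, substantial α at 26 or 28 °C would be a useful warning.

I would have her record the full free induction decay, with fixed gain, dead time and a recycle delay allowing complete relaxation, plus temperature and thermal history. Before freezing the recipe, make cocoa butter templates at each temperature where the form survives, checking them and some mixed samples by X-ray diffraction. She then fits non-negative amounts of α, β′, β and liquid, extrapolates to time zero, divides by the total and adds β′ to β. If that check fails, she should report only solid and liquid. I am fairly confident the generic fit risks false α, but unsure how much.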